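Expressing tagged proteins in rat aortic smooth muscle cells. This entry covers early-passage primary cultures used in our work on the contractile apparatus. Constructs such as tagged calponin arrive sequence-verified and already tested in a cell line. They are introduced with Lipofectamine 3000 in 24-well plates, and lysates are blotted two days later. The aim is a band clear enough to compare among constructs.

Lipofection alone often yields little protein, probably because plasmid DNA triggers a suppressive response through TBK1/IKKε. Block these kinases temporarily.

1. Seed 15,000 cells/cm² the day before. Complete medium is suitable throughout.
2. Use 100–200 ng DNA per well, since adding more helps inconsistently. As a starting mix, combine 100 ng DNA and 0.2 µL P3000 in 50 µL Opti-MEM with 0.75 µL Lipofectamine 3000 in another 50 µL. Wait ten minutes.
3. Add MRT67307 or BX795 at 2–5 µM, then the complexes, so that inhibition begins as DNA arrives.
4. Leave both on overnight, which smooth muscle tolerates better than endothelium. Replace the inhibitor at any earlier medium change, because brief treatment is insufficient.
5. Wash at 24 hours and lyse at 48. Expression outlasts the drug.
6. For each new rat isolate, test zero to 5 µM at 100 and 200 ng, as the gain may vary. Blot, count positive cells, and choose the lowest adequate doses that leave cultures healthy.
7. Match DNA and inhibitor in empty-vector wells, because both disturb innate signaling.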